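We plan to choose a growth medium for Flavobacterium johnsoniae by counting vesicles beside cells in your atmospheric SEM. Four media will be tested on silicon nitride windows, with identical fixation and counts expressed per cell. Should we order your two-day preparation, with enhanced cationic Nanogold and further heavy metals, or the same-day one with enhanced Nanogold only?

Most people would worry that richer media simply give more cells, but your per-cell counts allow for that. My concern is that the quick method earned its reputation on large objects, and yours are tiny. Below an assay's detection limit, good and poor candidates look alike. In phage display, the peptide most worth developing can fail a direct binding test, probably because its binding is real but too weak to register. Your four media could similarly all score near zero, and you might discard the best.

Order the two-day preparation. Gold alone displays cells and filaments but leaves vesicles indistinct, probably through insufficient metal, so their lipid needs counterstaining. After enhancement we will apply 2% osmium tetroxide with ferricyanide for 20 minutes, 1% thiocarbohydrazide for 20, and osmium for another 30, then uranyl acetate overnight and lead citrate for two minutes. Please include a cell-free dish of each medium so that we can recognise stain precipitates.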